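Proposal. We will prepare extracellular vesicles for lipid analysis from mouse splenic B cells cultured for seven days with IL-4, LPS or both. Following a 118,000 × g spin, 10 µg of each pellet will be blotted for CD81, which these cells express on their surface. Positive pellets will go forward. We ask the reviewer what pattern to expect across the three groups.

Review. Admission to the analysis rests on one signature being shared by differently produced samples. Where a signature belongs to only some forms of a thing, a change of form looks like disappearance. Certain peptide fibrils, for example, lack the X-ray peak that normally identifies β-sheets, possibly through altered packing, although they still contain sheets.

CD81 carries the same burden here, and its presence on cells doesn't guarantee a vesicle band. Expect strong signals in both LPS groups and unreliable ones with IL-4 alone. You could lose that entire group while believing that it contained no vesicles.

Nobody knows why, but the detectable tetraspanins vary with the stimulus. CD63 won't rescue you, being unreliable with IL-4, weak with LPS and strong only with both. CD9 is reliably detected in all three conditions, so substitute it throughout. Run 10 µg without reducing agent, look at 22–27 kDa, and require a band clearly above processed cell-free medium, since serum can contribute CD9.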